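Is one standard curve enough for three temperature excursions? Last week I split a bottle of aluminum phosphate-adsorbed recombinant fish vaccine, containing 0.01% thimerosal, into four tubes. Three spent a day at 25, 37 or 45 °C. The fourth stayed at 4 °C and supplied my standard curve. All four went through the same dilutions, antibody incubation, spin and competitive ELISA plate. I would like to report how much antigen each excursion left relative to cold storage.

Rejecting these data at the sight of thimerosal would waste a properly controlled experiment. That preservative does pass into the supernatant, and it can shrink the maximum OD and change the slope on an antigen-coated plate. The calibration goes wrong when such samples are forced onto a curve from material lacking it. Your standard came out of the same bottle and was diluted the same way, so it already has the same preservative level at every step.

One curve is therefore enough. Fit the cold tube with the ordinary model, OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), taking x from the labeled antigen content and dilution. Reuse everything except EC50 for the three warm tubes. For each excursion, the percentage left is 100 × cold EC50/warm EC50.

Check that the fitted lines track the readings and that your normal recovery and precision criteria pass. The hottest tube may fall below the quantification limit, in which case report it that way. The results describe what warming did to this product as formulated, which is the comparison you wanted.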